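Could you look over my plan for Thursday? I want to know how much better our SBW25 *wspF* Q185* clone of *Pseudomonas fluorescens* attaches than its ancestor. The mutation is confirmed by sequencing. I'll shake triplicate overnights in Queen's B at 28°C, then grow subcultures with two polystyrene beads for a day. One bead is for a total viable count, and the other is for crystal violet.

Add inoculum plates, and score colony shape throughout. Despite the sequencing, this clone can yield around one smooth colony in three by the end of a shaken bead assay. The estimate comes from bench experience with no baseline purity measurement, but you should not credit the mutant with everything on the bead.

1. Sonicate each overnight for 10 seconds at 30% amplitude, then dilute and plate a sample.
2. Start the bead cultures at 1:100 and shake at 150 rpm for 24 hours.
3. Vortex the counting bead for 2 minutes in phosphate-buffered saline, and spread dilutions on half-strength T-soy agar.
4. Tally wrinkly and smooth colonies on both sets of plates.

Crystal violet stains the cells and matrix of the entire population, so multiplying the absorbance by the wrinkly fraction will not recover the mutant's biomass.

For Thursday's comparison, set wrinkly colony-forming units per bead against the ancestor's count, list wrinkly and total counts separately for inoculum and harvest, and label the stain as whole-population biomass.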